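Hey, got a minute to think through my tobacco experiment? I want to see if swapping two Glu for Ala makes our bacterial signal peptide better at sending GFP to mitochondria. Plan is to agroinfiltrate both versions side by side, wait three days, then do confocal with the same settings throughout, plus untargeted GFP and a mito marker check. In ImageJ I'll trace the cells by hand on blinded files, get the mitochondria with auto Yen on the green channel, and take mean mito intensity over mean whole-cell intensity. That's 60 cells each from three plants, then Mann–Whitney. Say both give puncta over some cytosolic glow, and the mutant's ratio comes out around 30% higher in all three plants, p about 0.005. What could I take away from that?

The obvious reading is that the mutant puts a larger share of its GFP at mitochondria. That makes biological sense, because mitochondrial presequences tend to be positively charged amphipathic helices with few acidic residues, and removing two glutamates moves your peptide in that direction.

What I'd think hardest about is drawing the mitochondrial mask from the same green signal you're measuring. Yen picks out bright pixels whatever they are, so even untargeted GFP can score above one. To create your difference, though, it would have to select different structures in the two constructs, or crop the mutant's puncta much more tightly. Both give visible puncta, your marker check tests whether those are mitochondria, and the same rule is applied to blinded files. If anything, I'd expect the weaker construct to lose its dimmest mitochondria from the mask, which would flatter its score and narrow the gap. A simple difference in expression should also largely cancel, since both the threshold and the whole-cell mean follow brightness, provided the images aren't saturated.

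The p value needs a little care, because cells from one plant aren't independent replicates, so 0.005 overstates the certainty across plants. Still, seeing a similar increase in each of three side-by-side comparisons means that one unusual plant isn't driving it. Show the three pairs of plant means with the individual cells behind them.

So the straightforward reading holds. With the puncta matching the marker, you can say that the two Glu-to-Ala changes improve mitochondrial targeting of GFP in tobacco, raising relative enrichment by about 30% in all three plants. The cytosolic glow suggests that targeting remains partial in both. Report the 30% as a change in the enrichment ratio, since it isn't a measurement of how much protein was imported.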